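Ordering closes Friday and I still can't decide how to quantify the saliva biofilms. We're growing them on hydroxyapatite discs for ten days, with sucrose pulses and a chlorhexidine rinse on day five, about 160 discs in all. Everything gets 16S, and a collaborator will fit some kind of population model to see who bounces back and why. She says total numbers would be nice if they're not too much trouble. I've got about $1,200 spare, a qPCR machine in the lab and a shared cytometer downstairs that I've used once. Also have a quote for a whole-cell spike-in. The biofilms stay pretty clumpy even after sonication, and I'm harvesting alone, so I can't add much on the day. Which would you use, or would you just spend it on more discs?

I'd use total 16S qPCR on the extracts you're already making. It adds nothing on harvest day, and totals are worth more than extra discs here: after chlorhexidine, a taxon can appear to bounce back simply because its neighbours declined. Large swings in load can also make growth rates unreliable in a Lotka-Volterra model fitted to proportions alone, even when interactions and treatment effects hold up. Skip the cytometer, since clumps would make the counts unreliable.

Order mix for about 800 reactions, a validated universal bacterial primer pair, plates and a quantified standard. That covers 160 samples in triplicate with controls and repeats, for roughly $500 to $800 at 10 µL per reaction.

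- At harvest, rinse each disc the same way and freeze it in its extraction tube. Later, lyse the whole biofilm with bead beating, since subsampling clumps adds noise. Try spare discs first, because hydroxyapatite binds DNA and may need a phosphate-containing buffer or removal before lysis.
- Keep elution volumes fixed, and test a few extracts at 1:10 and 1:100 for inhibition.
- Put a standard curve, no-template controls and one shared extract on every plate, aiming for 90 to 110% efficiency. Include extraction blanks too.
- Give your collaborator 16S copies per disc, which she can multiply by the sequencing proportions. If the totals divided by their mean have a variance near or above 1, that's a rough warning against interpreting growth rates fitted without them.

The whole-cell spike-in is the better choice if the quote fits and you can't spare time for about seven plates, or if extraction recovery proves erratic. It goes in just before lysis, so it also spares harvest day. Aim for a few percent of reads, piloting the dose on both thin and mature biofilms.

Both methods count DNA from dead cells, so the chlorhexidine kill will look smaller than it was. I'd spend the remainder on plating three extra discs each just before the rinse, just after it and two days later, using a neutraliser containing lecithin and Tween 80. Clumping makes those counts rough, but they will reveal a large kill that DNA misses. If that's too much alone, do it as a small separate run.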